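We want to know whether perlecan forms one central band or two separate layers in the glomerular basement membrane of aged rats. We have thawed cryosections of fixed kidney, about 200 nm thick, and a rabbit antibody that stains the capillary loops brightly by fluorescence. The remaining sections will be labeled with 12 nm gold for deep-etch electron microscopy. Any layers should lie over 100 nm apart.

Start from what produces a particle. Roughly,

particle count = bound primaries × gold-accessible sites per primary × fraction of those sites occupied.

Fluorescence establishes that primaries bind. It says little about the second factor, because a bulky gold conjugate probably enters cross-linked matrix much less readily than a fluorescent antibody. Gold anti-rabbit can therefore leave even a thin section nearly blank.

To raise that factor, insert something that travels like plain IgG and offers additional, more reachable sites. This gives three layers, with PBS washes after each:

1. After blocking in 2% IgG-free BSA without goat serum, apply the rabbit primary overnight at 4°C.
2. Apply unconjugated goat anti-rabbit IgG, initially for two to three hours at your fluorescent secondary's concentration.
3. Apply 12 nm gold anti-goat, about 1:15, for two hours.

The bridge adds up to roughly 10–15 nm, which is small beside your expected spacing. Evidence for the gain is qualitative and limited, so compare particles per membrane length with two-layer, no-primary and no-bridge sections.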